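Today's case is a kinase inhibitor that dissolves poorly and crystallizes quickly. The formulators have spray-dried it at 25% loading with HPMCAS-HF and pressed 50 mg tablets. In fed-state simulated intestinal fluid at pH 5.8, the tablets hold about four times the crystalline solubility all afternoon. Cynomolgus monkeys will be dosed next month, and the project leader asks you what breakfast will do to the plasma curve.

A formulation specialist's eye goes straight to the letters HF. That grade needs the highest pH of the usual HPMCAS grades to dissolve, and the fed monkey intestine is reported to span about 5 to 6. Our handsome curve comes from the favorable end. Half a unit lower, the matrix may take up water and release very little while the drug crystallizes within it. You cannot count on higher pH farther down the gut to undo that.

So make four versions of FeSSIF-V2, at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. Measure crystalline solubility in each, load at least twice that amount, and stir the tablets at 75 rpm for five hours. Run a crystalline formulation too, and put the remaining solids under a polarizing microscope.

Suppose the dispersion fails to supersaturate in the two acidic media while the control is indifferent to pH. Tell the project leader that breakfast may flatten the curve, shrink its area and postpone the peak by many hours, especially if you saw crystals. This reasoning rests on little animal evidence, so let a fed/fasted crossover establish the size.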